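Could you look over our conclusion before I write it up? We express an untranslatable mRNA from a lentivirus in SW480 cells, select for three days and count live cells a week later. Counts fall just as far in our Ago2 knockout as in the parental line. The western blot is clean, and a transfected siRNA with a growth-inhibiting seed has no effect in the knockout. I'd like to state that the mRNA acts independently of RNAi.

That statement could exclude a pathway that is still operating. An Ago2 knockout can resist a transfected siRNA while remaining sensitive to expressed shRNAs. Other Argonautes can repress through seeds because no slicing is needed. The evidence for this delivery difference is narrow and other groups' results are mixed, so test it in your clone.

1. Run delivery-matched controls, which matter more than anything below. Express at least two established seed-acting shRNAs and a scrambled control from comparable lentiviruses. Select for three days, count a week later and confirm expression. Normalize each construct to its negative control within each genotype.

2. Let those controls determine your wording. If the knockout rescues them while the mRNA still lowers counts, you have evidence against RNAi. If they stay active, or you skip them, write, "Ago2 is not required in these cells, and RNAi remains possible." Continued activity does not demonstrate RNAi either.

3. If the shRNAs persist, delete Ago1 and Ago3 too, and repeat the controls. Measure Ago4, since it may increase and could sustain repression. Do not substitute Dicer or Drosha knockouts. Fragments can load without either enzyme, and seed effects can grow, probably because fewer miRNAs compete.

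4. Repeat the comparison in another cell line. The same mRNA can depend on Ago2 in one background and not in another.

5. Pull down all four Argonautes with the TNRC6-derived T6B peptide from mRNA-expressing and empty-vector cells, and sequence the bound small RNAs. Report mRNA-derived reads of 18–25 nucleotides as a fraction of all reads. Extract seeds at positions 2–7 and test the abundant species as siRNAs. If you have seed-toxicity scores, compare endogenous RNAs that become enriched with those that become depleted. That wider pool may track the phenotype, though this would only be a correlation.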